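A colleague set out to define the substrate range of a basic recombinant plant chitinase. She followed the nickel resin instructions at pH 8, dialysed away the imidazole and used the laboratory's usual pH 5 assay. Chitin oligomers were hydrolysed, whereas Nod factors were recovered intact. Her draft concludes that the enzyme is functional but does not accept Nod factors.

The conclusion is premature, as these conditions can preserve oligomer hydrolysis while masking Nod factor cleavage. She should repeat the extraction well away from the tagged protein's pI, at pH 7.5 if that is near 9. The eluate needs an equal volume of glycerol immediately, followed by adjustment to pH 7.0. She should omit dialysis and dilute the fresh enzyme strongly into 25 mM potassium phosphate, pH 7.0, with Nod factor, treating empty-vector material identically. This remedy has been shown for just one enzyme, but she should try it before claiming inactivity.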